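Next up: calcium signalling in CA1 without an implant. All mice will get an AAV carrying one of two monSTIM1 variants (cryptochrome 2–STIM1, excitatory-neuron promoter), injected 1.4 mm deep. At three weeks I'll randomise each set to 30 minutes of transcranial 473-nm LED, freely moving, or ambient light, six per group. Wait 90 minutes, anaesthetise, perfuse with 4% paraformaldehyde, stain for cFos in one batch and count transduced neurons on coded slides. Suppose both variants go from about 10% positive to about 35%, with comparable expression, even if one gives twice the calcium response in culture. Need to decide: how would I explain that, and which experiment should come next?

An identical rise with both variants makes me ask first whether the light itself could be responsible, since the ambient group doesn't share that exposure. Heating, visual stimulation or arousal would have to recruit an extra quarter of the transduced CA1 neurons. The low irradiances that monSTIM1 needs should cause negligible warming 1.4 mm deep, and CA1 responds much more to a novel setting than to illumination alone. With habituated mice and matched cages and handling, I would expect a small contribution, well short of 25 percentage points.

The more important issue is what cFos can resolve. Activated STIM1 opens endogenous Orai channels, and cryptochrome 2 stays active for minutes after excitation, so 30 minutes of light gives a long calcium signal. I then reduce the accumulated transcriptional response to positive or negative. If the weaker variant already takes most responsive neurons over threshold, doubling the calcium adds few positive cells. The plateau needn't be near 100%, because light penetration, channel availability and cell state limit which neurons respond. The twofold advantage in culture may also shrink in neurons if Orai channels are limiting, and these counts can't separate that from saturation of cFos.

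I would conclude that both variants activate CA1 through the skull, and that this long stimulus has most likely brought the readout to a plateau. It doesn't establish equal potency. Next I would run a light dose series, for example 1, 3, 10 and 30 minutes at fixed irradiance, keeping perfusion at 120 minutes from light onset and measuring nuclear cFos intensity as well as the positive fraction. One fluorophore-only group at the longest exposure would size any light effect. I expect the stronger variant to reach the plateau with less light. If the curves still overlap, I would compare calcium directly in slices using a red indicator.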